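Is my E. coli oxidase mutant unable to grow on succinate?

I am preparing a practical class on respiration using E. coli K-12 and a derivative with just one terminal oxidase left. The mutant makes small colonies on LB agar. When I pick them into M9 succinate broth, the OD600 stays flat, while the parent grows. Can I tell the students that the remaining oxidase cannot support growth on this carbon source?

Picking from a rich plate into defined broth is standard, but it changes the nutrients and the physical format together. A flat curve could mean that the cells cannot manage that transfer, even though they could grow in the medium.

This happens in Bordetella bronchiseptica retaining only the oxidase Cta1. Colonies from Bordet-Gengou blood agar fail in defined Stainer-Scholte broth, whereas colonies passaged on Stainer-Scholte agar grow in it at nearly the wild-type rate. The cause is unknown and the evidence is qualitative, from one background, so you must check whether it applies to E. coli.

1. Pour M9 succinate plates with about 1.5% agar and exactly the supplements in your broth. This matters most, because it lets the cells meet the new nutrients while still on a surface.
2. Streak both frozen stocks on LB at 37°C, giving the slower strain a head start.
3. Restreak typical colonies of each once on the M9 plates, and inspect daily until they can be picked. Time fresh LB plates to be ready on the same day.
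4. Suspend cells from each agar in M9 succinate and start cultures at equal density, such as an OD600 of 0.1. Prepare at least three independent cultures for each strain and agar.
5. Shake at 37°C and follow both OD600 and viable counts, since turbidity can hold steady while cells die. Allow extra time for mutant colonies to appear.
6. If the mutant grows, sequence that culture against the stock it came from to check for suppressors.

Growth from M9 agar alone points to culture history and, absent a suppressor, means that the oxidase is sufficient. Failure from both agars, with the parent growing, suggests a real defect in this broth. If the mutant never forms colonies on the M9 plates, that also favors a real problem with the medium. Write your handout once you know which applies.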